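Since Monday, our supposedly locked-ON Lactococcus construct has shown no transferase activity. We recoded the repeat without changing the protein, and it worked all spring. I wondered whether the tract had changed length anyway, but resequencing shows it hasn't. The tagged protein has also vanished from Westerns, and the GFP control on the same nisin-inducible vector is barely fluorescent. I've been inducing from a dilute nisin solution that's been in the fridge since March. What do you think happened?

Your nisin has most likely lost its potency. Dilute solutions deteriorate and adsorb to tube walls, and losing both the transferase and GFP points to failed induction rather than your construct.

Make a fresh stock from powder in 0.05% acetic acid, at 1 mg/mL, and freeze single-use aliquots at -20 °C in low-binding tubes. Dilute it on the day. Check how you calculated the original concentration, since many commercial powders are only about 2.5% nisin.

To confirm, grow the GFP control to an OD600 of about 0.4 to 0.5 and split it into no nisin, old nisin at your usual dose, and fresh nisin at 0.1, 1, 5 and 10 ng/mL. Compare fluorescence per OD after two to three hours. If only the fresh solution works, you have your answer and the right dose for the new stock. Induce the transferase strain alongside, and you can check the Western and activity from the same experiment.

If fresh nisin also fails, try another lot of powder, then restreak both strains from spring glycerol stocks using fresh medium and antibiotic. If you recently moved the plasmids into new cells, confirm that the host carries nisRK, as NZ9000 does and MG1363 doesn't.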